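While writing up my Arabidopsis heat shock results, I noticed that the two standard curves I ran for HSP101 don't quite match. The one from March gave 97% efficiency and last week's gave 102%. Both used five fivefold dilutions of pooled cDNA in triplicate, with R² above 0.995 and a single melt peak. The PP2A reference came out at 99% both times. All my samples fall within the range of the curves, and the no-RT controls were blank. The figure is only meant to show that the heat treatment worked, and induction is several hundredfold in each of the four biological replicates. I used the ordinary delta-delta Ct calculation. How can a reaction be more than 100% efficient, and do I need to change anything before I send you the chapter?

You don't need to change anything. Both 97% and 102% are comfortably within the usual 90 to 110% range, and close enough to PP2A's 99% for ordinary delta-delta Ct.

A reaction can't really do better than doubling each cycle, but efficiency is estimated from a fitted slope, which carries some error. Your slopes are about -3.40 and -3.27, either side of the ideal -3.32. A small pipetting bias carried through a dilution series is enough to explain that. Inhibitors or primer dimers can also inflate the estimate, but your linear curves and single melt peak give no reason to suspect them.

Correcting for efficiency would shift the exact fold changes modestly and leave your conclusion untouched. For the chapter, just make sure you have covered these points:

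- Report both HSP101 efficiencies and the PP2A value in the methods, along with the R², melt curve and no-RT results.
- Show all four biological replicates, ideally on a log axis so that the controls remain visible.
- Round the fold changes sensibly, since a tenth of a cycle moves them by about 7%.

You could write, "Amplification efficiencies were 97 to 102% for HSP101 and 99% for PP2A, and relative expression was calculated by the delta-delta Ct method." Then send it over.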